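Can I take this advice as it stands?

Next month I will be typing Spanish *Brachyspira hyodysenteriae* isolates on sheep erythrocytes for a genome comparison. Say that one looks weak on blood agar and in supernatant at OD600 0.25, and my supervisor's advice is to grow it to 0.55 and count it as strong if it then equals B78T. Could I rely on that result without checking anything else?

Rely on the retest, but check any match by dilution. An isolate that looks weak in both your initial tests really can draw level with B78T in denser culture, so harvest at OD600 0.55 ± 0.05 beside equally dense B78T and a known weak strain. If it stays below B78T, record weak. A match might reflect either growth-dependent output or saturation, so compare twofold dilutions of both supernatants down to partial lysis. Keep the results from both densities, and score it strong, flagged weak/strong, only if the match holds.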